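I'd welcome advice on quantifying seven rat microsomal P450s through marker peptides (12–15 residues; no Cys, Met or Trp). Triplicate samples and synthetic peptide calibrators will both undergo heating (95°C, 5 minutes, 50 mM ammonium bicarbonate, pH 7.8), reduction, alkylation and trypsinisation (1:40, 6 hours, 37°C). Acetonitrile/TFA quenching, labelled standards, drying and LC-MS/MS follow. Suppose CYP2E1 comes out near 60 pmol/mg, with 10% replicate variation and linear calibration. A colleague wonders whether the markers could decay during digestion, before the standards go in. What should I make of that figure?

Let's draw two timelines, one for the sample and one for the calibrator. The labelled standards arrive late in both, so they cannot correct earlier decay. However, our calibrators go through the same heating and digestion, so shared losses are already built into the curve.

The match is imperfect because calibrators are free peptides throughout, while sample markers emerge during digestion. Extra calibrator loss would make us read high, and extra loss in the microsomes would make us read low. Neither linearity nor 10% precision would reveal this. For a true 45 to read as 60, though, we would need calibrator recovery to be a quarter lower than sample recovery.

What could cause such a gap? We have excluded the readily oxidised residues, and heating should disable most microsomal peptidases. Five hot minutes and six hours at pH 7.8 do little to most peptides. The main exceptions are Asn-Gly deamidation and N-terminal Gln cyclisation, which we can spot from the sequence, and nothing given suggests either.

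We can therefore reasonably report about 60 pmol/mg, with replicate scatter of about 6, as a peptide-calibrated CYP2E1 content, with the usual assumption of complete tryptic release. Decay is unlikely to shift it materially.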